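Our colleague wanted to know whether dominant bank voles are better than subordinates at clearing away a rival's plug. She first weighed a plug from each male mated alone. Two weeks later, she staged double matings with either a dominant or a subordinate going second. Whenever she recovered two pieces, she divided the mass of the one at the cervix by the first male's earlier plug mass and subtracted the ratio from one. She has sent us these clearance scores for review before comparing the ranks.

The rank comparison should wait, because the score assumes that everything at the cervix came from the first male. In this species, that piece can include the second male's material even when it parts neatly from the one behind. Anything he added is counted as rival plug that he failed to remove. If dominant males add more, they could appear worse at clearance while being just as good. Weighing reveals neither the amount added nor the amount lost.

She should withdraw these scores, list both males' plug masses as missing for the affected matings, and state how many there were. The positions, piece masses and totals should stay on record. The same matings can still enter an analysis of whether first-male material was retained, with retention labelled unconfirmed because she judged it by eye. Confirmation would require isotope-labelled males.

Her earlier single matings remain sound measures of plug size, and she can compare those between ranks. Seminal vesicle mass could cover any missing males, provided it predicts those single-mating masses.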